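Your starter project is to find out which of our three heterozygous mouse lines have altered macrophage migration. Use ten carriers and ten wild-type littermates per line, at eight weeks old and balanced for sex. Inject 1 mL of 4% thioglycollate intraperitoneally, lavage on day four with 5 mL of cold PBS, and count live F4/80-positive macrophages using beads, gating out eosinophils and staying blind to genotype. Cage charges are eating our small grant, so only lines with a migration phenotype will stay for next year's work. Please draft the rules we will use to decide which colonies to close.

Closing a colony is irreversible, so I need to be clear about what a day-four count can tell me. Blinding, littermates and sex balance deal with the obvious biases, beads control counting volume, and excluding eosinophils removes the main contaminating F4/80-positive population. I see no reason to change those.

Thioglycollate does more than attract monocytes, though. It drives their maturation and loads them with material to digest, so the count also reflects survival, proliferation and retention. It is also a strong, prolonged stimulus, which could let slower cells catch up by day four. Cold PBS adds its own selection by leaving firmly attached cells behind. A sticky or short-lived macrophage could therefore look like a poor migrator, while a real, partial defect in a heterozygote could leave the count normal. I cannot say how likely either is for these genes, but the second would make us close a line we wanted.

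Numbers matter too. If counts vary by about 30% between mice, ten per group will give a confidence interval of nearly 30% either way, so a nonsignificant result could conceal a useful effect. More mice would narrow that interval without making the count specific to migration. The lavage already supplies cells for a more direct test, although it will still miss the most adherent ones.

I will run the experiment as planned and also put equal numbers of live macrophages from each mouse through a short transwell assay, with and without a submaximal dose of C5a. A line stays if its migration differs by at least 25%, with a confidence interval excluding zero after allowing for three comparisons, whatever its lavage count. Lines with only a count difference, inconclusive results or no detected difference will close, recorded as such, but only after we have frozen their sperm and confirmed that it can fertilise.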